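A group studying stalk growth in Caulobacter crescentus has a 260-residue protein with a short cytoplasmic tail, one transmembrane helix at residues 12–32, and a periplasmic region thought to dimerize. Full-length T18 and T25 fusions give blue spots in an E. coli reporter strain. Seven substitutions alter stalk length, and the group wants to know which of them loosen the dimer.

Start with what makes a spot blue. Bringing T18 and T25 together restores cAMP synthesis, which switches on lacZ. For a simple dimer at total subunit concentration C, the paired fraction f obeys

Kd = 2C(1 − f)²/f.

When C is a thousand times Kd, a tenfold loss of affinity moves the calculated f only from 0.98 to 0.93. When C equals Kd, the same loss moves it from 0.50 to 0.15. Color can therefore reveal a defect only if the effective concentration is low enough. A membrane anchor may raise that concentration, and periplasmic partners may also bridge the fusions. Neither explanation is established, but either could leave every full-length mutant blue. Both point to expressing the domain, unanchored, in the cytoplasm.

1. Clone approximately residues 31–260, keeping the whole periplasmic region and its membrane-proximal helices. Add no signal peptide.
2. Attach T18 and T25 separately at the N-terminus, and put each substitution in both.
3. Spot on 40 µg/mL X-gal with 100 µM IPTG overnight at 30°C. Require a strong wild-type signal against empty vectors before scoring mutants.
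4. Run full-length fusions alongside. Their blue color cannot cancel a defect in the free domain.
5. Immunoblot negative fusions, since degradation also lowers C.

Support for this approach is qualitative and comes from one protein, so check affected and unaffected mutants by crosslinking in cells. Give cysteine-free, full-length protein one interface cysteine within about 8 Å of its counterpart, use a distant site as a control, and confirm that phenotypes are retained. Apply 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands with wild type. Less dimer means dissociation or changed conformation. Assess function separately.

The reasoning fails if the transmembrane helix drives pairing or folding needs periplasmic disulfides or cofactors. If the wild-type domain is negative, rely on full-length crosslinking.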